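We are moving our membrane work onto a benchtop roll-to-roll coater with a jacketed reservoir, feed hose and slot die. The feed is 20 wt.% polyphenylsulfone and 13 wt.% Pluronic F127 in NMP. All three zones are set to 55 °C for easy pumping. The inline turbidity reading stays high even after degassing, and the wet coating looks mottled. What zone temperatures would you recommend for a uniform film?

Run every zone at 20–25 °C, and chill the feed before loading it. Heat drives this formulation apart. It remains two-phase from 20 °C to around 200 °C, so neither raising the settings nor simply switching them off will clear it.

Finish hot dissolution and degassing off the machine. Cool the feed, gently recombine any layers, and store it sealed at about −16 °C. Overnight is a starting guess, and gelling is no reason to reject it. Let the unopened container reach room temperature unaided. Load it once it is transparent and flows without lumps or layers, or extend the chill if haze persists.

You now have a metastable feed that is usable because it separates slowly. Coat promptly, and make sure the die has actually cooled. If pressure is excessive, reduce the pump rate and web speed together instead of adding heat.

Working time in a coater is not established. Begin with a short run, comparing inline turbidity against the appearance of a sealed bench sample, and stop when haze returns.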